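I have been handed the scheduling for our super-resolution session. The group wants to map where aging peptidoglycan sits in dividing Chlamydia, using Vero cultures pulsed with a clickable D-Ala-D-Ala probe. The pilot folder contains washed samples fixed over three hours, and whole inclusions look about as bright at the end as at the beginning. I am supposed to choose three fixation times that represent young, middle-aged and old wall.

Can I equate time since washing with wall age? That works only if incorporation stopped. These bacteria can go on using retained probe, so my brightest "old" rings might be newly made. Steady totals cannot tell me, and surplus unlabeled dipeptide competes too weakly to settle it.

I need a lifetime first. I will check that 125 µM MP265 keeps rings unlabeled when given with probe, then apply it after a normal pulse and wash, beside vehicle and D-Ala-D-Ala wells. Fixing at 0, 5, 15, 30, 45 and 60 minutes, then hourly, should catch the decline. Fitting background-subtracted inclusion totals to A·exp(−kt) + C gives me a half-life of ln(2)/k.

I will also lift the block after an hour and look 30 and 60 minutes later, with no fresh probe. If rings light up again, late label cannot be called old wall, and my imaging times probably belong within the first half hour of a blocked chase.

I still need counterstain, viability and second-inhibitor controls. Our captions must also say that arrest could alter degradation.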